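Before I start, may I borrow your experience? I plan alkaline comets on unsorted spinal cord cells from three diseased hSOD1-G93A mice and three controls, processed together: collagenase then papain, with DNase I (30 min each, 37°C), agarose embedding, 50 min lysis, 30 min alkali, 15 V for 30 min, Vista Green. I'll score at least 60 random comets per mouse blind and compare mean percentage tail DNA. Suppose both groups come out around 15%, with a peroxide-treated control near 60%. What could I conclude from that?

The peroxide control at 60% tells you that lysis, unwinding, electrophoresis and staining can reveal breaks, and that 15% is well below the ceiling. That baseline is a little high, but unsurprising after an hour of enzymatic dissociation. DNase I is largely excluded from intact cells, and both groups get the same handling.

Could equal means be hiding some badly damaged cells, offset by unusually undamaged ones? Suppose a tenth of the diseased cells sat at 60%. That would lift the mean to 19.5%, and to bring it back, all the rest would have to fall to 10%, a third below the controls. I see no reason for the disease to do that, let alone by just the right amount. You'll have the individual comet values to plot anyway, so I'm comfortable comparing means.

Then there is what the mean describes. Your replicates are the mice, so you have three per group. If the standard deviation between mice were roughly two percentage points, the 95% interval on the difference would be about four or five points either way. That would exclude a doubling, though it would leave room for a small shift. And because the cells are unsorted, the measurement mostly reflects glia and other small cells. Sixty comets will include few motor neurons, if any, so your claim belongs to the mixed population.

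I'd show the three means per group and report the difference with its interval. Provided the mice agree reasonably well, you could conclude that cells recovered from diseased hSOD1-G93A spinal cord show no detectable overall increase in strand breaks or alkali-labile sites compared with controls, in an assay that readily detected induced damage.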